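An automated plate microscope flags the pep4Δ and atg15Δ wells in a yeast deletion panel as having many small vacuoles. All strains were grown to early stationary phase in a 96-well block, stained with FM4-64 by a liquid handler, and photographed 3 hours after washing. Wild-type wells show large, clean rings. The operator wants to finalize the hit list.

Accepting these hits could record slow dye transport as vacuole fragmentation. Three hours, up from 30 minutes in growing cells, accommodates early stationary wild type, but these mutants often still hold dye in puncta and at the surface. Set the chase strain by strain, testing 3, 4 and 5 hours against brightfield vacuole outlines. Program staggered dye additions so that wells are imaged at equal age, including wild type at the longer chase. Extra time is an untested remedy, so where labelling stays incomplete, report its frequency and use brightfield outlines.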